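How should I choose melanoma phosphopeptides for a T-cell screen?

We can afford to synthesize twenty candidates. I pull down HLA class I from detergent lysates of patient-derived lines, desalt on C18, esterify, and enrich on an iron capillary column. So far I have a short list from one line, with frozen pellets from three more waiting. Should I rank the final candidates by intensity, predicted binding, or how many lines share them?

Change the cleanup before ranking anything. C18 can discard hydrophilic peptides and carry along detergents and polymers that suppress ionization, so good candidates may never reach your list. Use hydrophilic interaction chromatography (HILIC).

Lyse the remaining pellets with 100 U/mL Benzonase and 2 mM MgCl₂ so DNA cannot plug the capillary. Pack a tip with 10 µL polyhydroxyethyl aspartamide, rinse it, and equilibrate with 90% acetonitrile/20 mM ammonium formate, pH 3. Dissolve the dried peptides in 10 µL of 200 mM ammonium formate, add 90 µL acetonitrile, and load. Wash with 100 µL equilibration solvent, then elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid.

Dry thoroughly. In a hood, esterify twice in 80 µL anhydrous 3 M methanolic HCl, drying after each round. Allow only 15 minutes per round to limit side products, then enrich on Fe-NTA.

Evidence for the gain is thin and concerns total HLA peptides, so try both cleanups on a split eluate. Then rank confident identifications by sharing and predicted binding.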